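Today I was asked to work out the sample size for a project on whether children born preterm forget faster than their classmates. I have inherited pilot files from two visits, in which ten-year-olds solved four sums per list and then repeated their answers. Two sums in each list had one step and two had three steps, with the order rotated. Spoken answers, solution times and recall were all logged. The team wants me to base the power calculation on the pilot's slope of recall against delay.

An answer reached through several steps is harder for a child to recall, even though those steps add nothing to its time in memory. That matters here because, with two long sums per list, the answers that wait longest tend to be the easy, short-sum ones. The raw slope could be too flat or even reversed, and I would be sizing the project around the wrong number. Neither rotating positions nor matching answer values fixes this.

First I will rescore recall against what each child actually said, so that arithmetic slips do not count as forgetting.

Next I will tabulate accuracy by position, own length and number of later long sums, keeping only delay contrasts that share position and own length. Position one offers none, since its own length dictates how many long sums follow.

Then I will fit this model, with position categorical:

logit(P correct) = child intercept + position + visit + b × own sum long + d × later long sums.

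The forgetting estimate I need is d. For a rate per second, I can substitute the logged solution time of the later sums. I will also refit without b, and suspect masking if d shrinks toward zero or turns positive.

Competition from running totals might explain b, but that is untested. I can check whether wrong recalls match those totals more often than equally close numbers.

Before pooling, I will inspect d by position and visit, since practice can raise scores considerably and alter order effects.

The pilot cannot fully separate preceding, own and later lengths, so I will simulate power over a range around the adjusted d. For the main project, I will ask for each length to vary independently, with differing numbers of long sums per list and orders counterbalanced across visits. Even then, d will combine time and interference, so I won't call it decay.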